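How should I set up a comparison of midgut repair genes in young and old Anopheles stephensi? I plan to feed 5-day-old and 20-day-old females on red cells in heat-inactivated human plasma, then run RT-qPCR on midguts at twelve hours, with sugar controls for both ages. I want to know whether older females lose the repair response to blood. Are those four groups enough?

Use six, adding an unheated meal at each age. In Aedes albopictus, heating plasma shifts hundreds of genes at six hours and can hide a response to blood. I wouldn't presume that Anopheles midguts at twelve hours behave likewise, but your design cannot tell you, and a missing response is exactly what you hope to interpret. Split one plasma batch, heat half at 56°C for 30 minutes, and give both halves the same washed cells. Feed both alongside sugar, compare the meals within each age, and report them separately before attributing any lost response to ageing.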